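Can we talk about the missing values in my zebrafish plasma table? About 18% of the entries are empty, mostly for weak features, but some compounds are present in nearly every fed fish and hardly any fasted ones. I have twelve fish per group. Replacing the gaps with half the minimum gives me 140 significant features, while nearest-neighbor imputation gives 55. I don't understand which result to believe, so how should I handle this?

I wouldn't trust either count yet, though half-minimum is closer to the right assumption. Your gaps mostly look like values below detection. Nearest-neighbor imputation fills them from detected values, which can erase real fasting effects. Half-minimum inserts identical low numbers, which can distort variance and exaggerate significance.

First, go back to the raw data and run gap filling, since many blanks may be small peaks the software missed. Check that missingness doesn't follow run order or plasma volume. Then keep features detected in at least nine of twelve fish in either group, so your on/off compounds survive.

For mostly complete features, normalize, log transform, impute with a method for low values such as QRILC, and use limma or Welch's t-test. Reserve nearest neighbors for sporadic gaps in strong peaks. For compounds largely absent from fasted fish, test detected versus undetected with Fisher's exact test. Eleven of twelve against one of twelve is strong evidence without any imputation. Report those counts rather than a fold change, which would depend on the number you filled in. Apply Benjamini-Hochberg correction across all the features tested.

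As a cross-check, run a Wilcoxon test with nondetects tied at the lowest rank. Lead with findings that hold up under both approaches, inspect their chromatograms, and label those that depend on imputation as tentative.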